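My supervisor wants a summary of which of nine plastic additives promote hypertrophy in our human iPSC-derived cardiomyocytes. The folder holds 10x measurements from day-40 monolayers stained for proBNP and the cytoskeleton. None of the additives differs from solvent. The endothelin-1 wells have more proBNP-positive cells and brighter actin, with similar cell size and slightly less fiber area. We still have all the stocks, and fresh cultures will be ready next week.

Numbers like these can arise when cardiomyocytes switch on hypertrophic genes without spreading, perhaps because they are already flat and immature. Brighter fibers covering less area are compatible with successful endothelin-1 stimulation. Its huge NPPB response shows up as protein staining, whereas an induction of a few fold may leave no visible trace. I therefore can't yet call any additive negative.

Next week all nine go into a 24-hour, serum-free exposure at nontoxic doses, using cells past day 30, beside solvent, endothelin-1 and 10 nM bryostatin-1 as the moderate benchmark. I'll quantify NPPA and NPPB by qPCR against the averaged ACTB and 18S Cq, expressing each as 2^−ΔΔCq relative to solvent, and build up to at least four differentiations.

Solvent variation will fix my hit line. "Inactive" will mean that both controls responded and neither gene's upper confidence limit reached that line. Uncertain additives go around again, and positives get reported as hypertrophy-associated signaling.

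This imaging behavior isn't established across cell lines, so photographing the bryostatin-1 wells too will tell me what our microscope can catch.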